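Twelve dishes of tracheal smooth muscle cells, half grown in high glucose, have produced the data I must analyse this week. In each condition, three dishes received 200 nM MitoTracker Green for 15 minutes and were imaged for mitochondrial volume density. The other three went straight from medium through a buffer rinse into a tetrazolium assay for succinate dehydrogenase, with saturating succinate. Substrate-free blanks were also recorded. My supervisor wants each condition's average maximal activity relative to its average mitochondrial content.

Seeing MitoTracker Green beside this assay makes me check which cells received it. The dye can lower succinate dehydrogenase activity when cells are stained first and then assayed, even after extensive washing. Here it went only into the imaging dishes. The cells that supplied the rates never met it, so I can analyse them normally, with no need to relabel or repeat anything.

I will fit the linear portion of each optical density trace at 570 nm and subtract the blank slope. Dividing the net change per minute by 26,478 M⁻¹ cm⁻¹ and the path length in centimetres gives the formazan production rate. From the stacks, I will calculate mitochondrial volume over cell volume. Both conditions were imaged with the same dye, so those densities are comparable.

Then I will average within dishes and divide each condition's mean rate by its mean density, carrying the dish-to-dish uncertainty of both into the ratio. The result describes populations, which is exactly what my supervisor asked for.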